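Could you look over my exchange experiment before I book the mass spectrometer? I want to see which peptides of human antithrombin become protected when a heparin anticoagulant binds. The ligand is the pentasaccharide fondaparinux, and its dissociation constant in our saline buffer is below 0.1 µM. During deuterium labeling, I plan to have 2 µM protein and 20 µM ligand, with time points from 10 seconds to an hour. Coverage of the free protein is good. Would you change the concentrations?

Your ligand is only five sugars long and binds a single antithrombin. Full-length heparin can collect several proteins per chain, causing blanket protection and peptide loss. Experience with that is mixed, but it justifies piloting long chains at five proteins per chain. Fondaparinux cannot assemble antithrombin that way, so keep your tenfold excess, which gives over 99% occupancy.

Preincubate the complex, maintain 20 µM ligand during labeling, and run your time course in replicate beside free protein. Check coverage and envelopes as usual, remembering that protection can also reflect conformational change.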